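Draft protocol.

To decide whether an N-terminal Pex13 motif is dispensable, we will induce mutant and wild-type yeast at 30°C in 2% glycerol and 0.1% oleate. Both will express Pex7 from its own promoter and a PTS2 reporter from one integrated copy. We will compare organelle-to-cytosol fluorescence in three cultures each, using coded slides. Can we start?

Comments. Variation in plasmid copy number is excluded by the integrated reporter.

You are, however, testing necessity with a reusable component in ample supply. Output then levels off well below full activity, so partial losses disappear. The receptor US28 can signal strongly even when too scarce to see on a blot, probably because very little nearly saturates its pathway. Here, spare Pex7 could maintain delivery despite faulty recycling and falsely clear the motif. Amend the protocol first.

1. Add versions of both strains with riboswitch-controlled Pex7, and induce all cultures for 16 hours with 250 µM tetracycline.
2. Confirm matched, roughly tenfold depletion by immunoblot, weakening it if wild-type import fails.
3. Compare mutant with wild type at each carrier level.
4. Check native-expression organelle pellets for trapped Pex7 before calling the motif dispensable.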